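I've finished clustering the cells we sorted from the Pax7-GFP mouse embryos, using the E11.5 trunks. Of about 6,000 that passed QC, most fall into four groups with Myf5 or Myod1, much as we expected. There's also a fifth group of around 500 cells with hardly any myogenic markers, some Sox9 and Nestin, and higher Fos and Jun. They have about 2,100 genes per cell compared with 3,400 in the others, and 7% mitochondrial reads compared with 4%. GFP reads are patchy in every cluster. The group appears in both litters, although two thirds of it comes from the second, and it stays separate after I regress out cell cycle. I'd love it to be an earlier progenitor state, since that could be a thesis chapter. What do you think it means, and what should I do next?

I think these are most likely dorsal neural tube cells, somewhat stressed by dissociation. Pax7 is expressed there at E11.5, and those progenitors express Sox9 and Nestin. Neural crest derivatives are also possible. The next candidate is damaged myogenic cells, given the lower gene counts, higher mitochondrial fraction, Fos and Jun, and litter skew. An earlier muscle progenitor is least likely. Patchy GFP reads are normal dropout.

You can probably settle this in an afternoon. Plot Sox2, Fabp7, Zic1 and Msx3 for neural tube, Sox10, Foxd3 and Erbb3 for crest, and Meox1, Pitx2 and Msc for somitic or muscle progenitors. Pax3 and Pax7 won't distinguish them. Then remove dissociation response genes, downsample to equal depth and recluster each litter. Damaged myogenic cells should tend to rejoin their neighbours or lack markers of their own, whereas neural cells will keep a coherent programme.

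If they're neural, label them and leave them out of muscle trajectories. Next time, dissect away the neural tube, and try cold-active protease to reduce stress.

If they keep a somitic identity, look for them in a published embryo atlas, then locate two specific markers alongside Pax7 by HCR on sections. Finding them in the dermomyotome would justify lineage tracing. Until then, I'd build the chapter around your four myogenic groups.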